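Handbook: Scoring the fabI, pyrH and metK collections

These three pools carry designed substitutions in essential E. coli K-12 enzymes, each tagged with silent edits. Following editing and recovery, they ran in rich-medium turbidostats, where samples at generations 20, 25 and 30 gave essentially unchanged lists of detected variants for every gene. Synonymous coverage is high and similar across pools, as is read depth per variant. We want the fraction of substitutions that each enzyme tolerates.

1. Look at the growth history before scoring. Counting detected variants overstates tolerance when pools are sampled soon after recovery, because defective variants can linger and clear at different rates for different genes. Here, all three lists held steady from generation 20 to 30, so dropout has already levelled off.
2. Use the existing generation 30 reads for all three genes. They supply a common, stable endpoint, and more passaging would add little while risking the loss of viable slow growers.
3. Count a read only when it contains both the substitution and its silent tags, since a sequencing error will rarely produce both.
4. Score a substitution as present at ten or more reads. One threshold is fair because depth per variant is similar across the pools.
5. Divide the number present by the number designed, and compare the fractions directly. List synonymous coverage alongside them, because edits that were never installed also appear absent.
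6. State the medium and generation with the result, since tolerance here means persistence under those conditions.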